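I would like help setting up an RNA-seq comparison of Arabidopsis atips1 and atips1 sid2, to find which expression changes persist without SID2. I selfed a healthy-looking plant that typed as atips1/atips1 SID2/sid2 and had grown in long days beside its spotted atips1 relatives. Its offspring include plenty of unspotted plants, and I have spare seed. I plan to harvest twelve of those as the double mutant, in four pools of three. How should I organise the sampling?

Your heterozygous parent stayed healthy while its atips1 neighbours formed lesions. That suggests one defective SID2 copy is enough to suppress them, which is how this normally recessive mutation can behave in atips1. In that case only a third of the unspotted offspring are double mutants. About eight of your twelve would retain a working SID2, and a pool of three would be pure only once in 27 times. Expression that needs SID2 could then appear independent of it.

Settle the genotypes before pooling anything.

1. Grow the family with atips1, sid2 and wild-type controls, matching light, day length and age at induction. Plants induced later form fewer lesions, so confirm that the atips1 controls respond reliably.
2. Label and score every plant. Test the clean and lesioned counts against both 3:1 and 1:3. With reliable controls, a large clean majority points to suppression in heterozygotes.
3. Genotype both classes at SID2 by PCR. Expect heterozygotes to be clean and lesioned plants to have two functional copies. Dominance has been shown for only one allele combination and may not hold under stronger induction, so let your own genotypes decide.
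4. Make sure you screen enough. For about 97.5% confidence of twelve double mutants, Np − 2√(Np(1−p)) must reach 12, where N is the number screened and p is the chance that each is a double mutant. Among clean plants p is one third, so type about 60. If you resow, p is one quarter, so raise about 80 plants, with extra seed for failed germination.
5. Build the four pools only from confirmed sid2 homozygotes. Clip the comparison plants just as you clipped these for DNA, and harvest all groups at the same time of day.
6. Save seed for follow-up work only from confirmed double mutants, because clean heterozygotes will produce lesioned offspring again.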